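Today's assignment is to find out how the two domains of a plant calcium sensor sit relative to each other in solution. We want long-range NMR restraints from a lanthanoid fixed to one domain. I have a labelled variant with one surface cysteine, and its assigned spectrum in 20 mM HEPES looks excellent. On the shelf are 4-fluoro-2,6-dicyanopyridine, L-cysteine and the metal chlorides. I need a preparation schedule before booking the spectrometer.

The usual approach would be to attach the pyridine and leave it overnight with millimolar cysteine in NMR buffer, but that would leave the metal site unbuilt. Related cyanopyridine ligations make this chemistry look much faster than it is. Cysteine must condense onto both nitriles, and at 10 mM I should expect neither to react without salt and only one with it. I need concentrated cysteine and salt together.

First I will reduce the protein and remove the reductant. Provided the cysteine is highly exposed, I can then incubate 50 µM protein with 250 µM fluorodicyanopyridine overnight at pH 7.5 and 25 °C. Next morning I will remove excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.

The decisive incubation follows. Its final concentrations are **0.5 M cysteine and 300 mM NaCl**, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP to prevent cystine precipitation. Adjusted to pH 7.5, it takes 30 minutes at 25 °C.

I will then look for an intact mass 335 Da above the starting protein, made up of 127 for the pyridine and 104 per cysteine. A gain of 231 Da means it stopped halfway, and I should check salt and cysteine concentrations before suspecting oxidation or waiting longer. Evidence for the salt effect is qualitative and narrow, so its size may differ for our sensor. If I need gentler conditions, I will follow the mass over time at several concentrations of each.

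Only fully converted protein goes back into HEPES. For its concentration at 280 nm, I must add 6850 M⁻¹ cm⁻¹ to the extinction coefficient, or I will overestimate the protein and overdose the metal. Finally, I will titrate to about 0.6 lanthanoid ions per tag, since much more can broaden peaks and precipitate the sample.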